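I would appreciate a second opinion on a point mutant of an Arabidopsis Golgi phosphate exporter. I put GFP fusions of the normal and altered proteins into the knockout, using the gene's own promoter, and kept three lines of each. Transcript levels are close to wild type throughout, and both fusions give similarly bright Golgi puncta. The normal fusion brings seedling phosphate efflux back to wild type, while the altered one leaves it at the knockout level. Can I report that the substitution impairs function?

Yes, that is the right reading. High efflux becomes ambiguous when a Golgi transporter is strongly overproduced, because some active protein can reach the plasma membrane and probably release solute there. Your lines use the native promoter and have roughly wild-type transcript levels, so that explanation does not apply. The normal fusion also rescues at the same dose, which clears both the tag and the construct design.

Finish it as an ordinary complementation experiment.

1. Grow wild type, the knockout and all six transgenic lines together, so that age and phosphate supply are matched. Use several separate pools of seedlings for each line.

2. Load the seedlings with tracer for about two hours, rinse them in cold medium, and move them into medium containing unlabeled phosphate. Sample over time and count the tissue at the end.

3. Express efflux as counts in the medium divided by the total in medium and tissue, allowing for any aliquots removed. This keeps differences in loading from appearing as differences in release.

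4. Compare each altered line with the knockout and with the normal-fusion lines. Show the lines individually, with their uncertainty, because agreement between independent insertions argues against a position effect.

5. Include the usual sulfate or nitrate control if you have not already done so. Unchanged release supports a phosphate-specific defect.

6. Present the transcript measurements and matched images beside the efflux plot. They show that the altered protein is made and reaches the Golgi.

You can then state that the variant fails to complement the efflux defect at native expression. You do not need weaker lines, a search for surface fluorescence or a leaf overexpression assay to support that claim. Just avoid saying that the residue binds phosphate, since release from whole seedlings cannot tell you which part of transport has failed.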